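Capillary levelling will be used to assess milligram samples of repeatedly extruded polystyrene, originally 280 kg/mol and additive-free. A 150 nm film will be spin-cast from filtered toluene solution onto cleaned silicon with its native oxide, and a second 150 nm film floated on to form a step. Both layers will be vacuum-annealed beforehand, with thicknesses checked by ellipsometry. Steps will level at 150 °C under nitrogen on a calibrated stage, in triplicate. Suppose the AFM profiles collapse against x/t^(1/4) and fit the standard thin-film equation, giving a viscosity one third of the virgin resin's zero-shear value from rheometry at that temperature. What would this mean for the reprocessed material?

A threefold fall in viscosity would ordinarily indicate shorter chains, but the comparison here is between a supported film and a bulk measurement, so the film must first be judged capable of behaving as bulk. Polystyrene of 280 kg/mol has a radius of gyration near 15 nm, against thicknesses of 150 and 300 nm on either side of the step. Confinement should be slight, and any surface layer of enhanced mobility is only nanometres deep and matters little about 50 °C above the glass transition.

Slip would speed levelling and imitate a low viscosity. Could it do so here? The speed-up is roughly 1 + 3b/h, so at a mean thickness of 225 nm a slip length b of about 150 nm would supply the whole factor of three. The collapse and good fit would not reliably expose it, because moderate slip preserves the quarter-power scaling and changes the shape little. On a smooth, low-energy coating such as a fluoropolymer, this would be a serious possibility and would call for calibration. These films, however, lie on cleaned native oxide, where polystyrene adsorbs and effectively does not slip. The standard equation therefore applies.

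The other routes to a falsely low value are covered. Vacuum annealing removes toluene, nitrogen limits degradation during levelling, and the calibrated stage and ellipsometry leave no room for a threefold error.

The result would mean that the melt viscosity really has fallen about threefold, consistent with chain scission during extrusion. With viscosity scaling as molar mass to the power 3.4, that suggests a weight average near 200 kg/mol. The fitted value can be reported without correction.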